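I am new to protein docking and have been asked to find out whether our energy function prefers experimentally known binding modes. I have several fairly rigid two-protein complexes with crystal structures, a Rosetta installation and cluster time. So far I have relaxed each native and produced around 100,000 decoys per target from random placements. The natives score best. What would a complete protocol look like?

The most important change is how you find competitors. Each random-start search stays near its initial placement, and refinement captures poses only within about 3–4 Å interface RMSD of a funnel. Deeper false funnels can therefore go unseen while your native gets a head start. Neither refining top clusters nor comparing half-runs rules them out.

1. Set up low-resolution, rigid-body replica-exchange Monte Carlo with unbiased moves in RosettaScripts. Hot replicas escape basins, and cold ones explore them.
2. From a pilot scan, select three temperatures, with the coldest mostly bound and the hottest mostly unbound. Seek overlapping energy distributions and about 25% swap acceptance.
3. Penalise centre separation harmonically beyond R1 + R2 + 8 Å, where each R is a partner's largest centre-to-surface distance.
4. Run four independent, randomly started simulations of five million steps, trying swaps and saving poses every 1,000 steps. Cap the contact reward at −10 Rosetta units in two. Capping curbs the preference for large interfaces but erases local differences.
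5. Discard the hottest level and low-resolution interchain scores above +10. Refine all the rest, roughly 36,000 poses, because coarse ranking is unreliable.
6. Superimpose the same monomers on the crystal complex and run 1,000 identical refinements.
7. Plot interface energy, meaning complex minus separated partners, against interface RMSD for both sets. Measure native recovery by counting decoys below both the reference's median energy and its 75th-percentile RMSD.
8. Check for repeated binding and unbinding, matching regions across simulations, and dense funnels. Isolated low points suggest undersampling.

Pass a target only if the search converges with the native clearly lowest. Fail it if any search finds a clearly deeper basin, and otherwise call it inconclusive.

Passes are provisional, since coarse scoring can steer away from all-atom minima and the false-pass rate is unknown. ZDOCK followed by identical refinement offers a cheap, gentler cross-check. If binding needs backbone movement, inspect poorly scoring natives for clashes before blaming the energy.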